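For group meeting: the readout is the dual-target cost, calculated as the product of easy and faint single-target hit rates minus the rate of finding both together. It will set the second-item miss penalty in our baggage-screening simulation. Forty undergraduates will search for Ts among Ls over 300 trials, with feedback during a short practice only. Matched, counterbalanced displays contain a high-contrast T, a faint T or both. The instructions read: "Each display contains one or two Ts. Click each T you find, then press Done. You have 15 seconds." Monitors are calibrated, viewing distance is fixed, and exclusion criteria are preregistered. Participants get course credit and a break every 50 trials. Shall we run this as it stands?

Your product is the right baseline if each T is as findable in a dual display as it is alone, apart from the interference you want to measure. Matching, counterbalancing and calibration take care of visibility, and breaks spread through at most 75 minutes of searching should limit fatigue. Clicking the easy T probably uses only a second or so of the 15, so that alone should cost little.

But people can stop before the deadline, and your instructions tell them that every display contains a T. On a faint-only trial, someone who has found nothing knows to keep looking, potentially for all 15 seconds. On a dual trial, finding the easy T fulfils that guarantee, and pressing Done becomes reasonable. The faint T is thus sought with certainty in your baseline, but only as a possibility once the easy one is found.

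Could that be large enough to matter? Suppose the easy hit rate is 0.95, and the faint rate is 0.90 with persistent searching but 0.70 when people feel free to give up. You would get a cost of 0.95 × 0.20, or 19 percentage points, even if finding one target did nothing to impair detection of another. Those figures are illustrative, but a gap a quarter that size would still distort your penalty, and more participants would not remove it.

Stopping early after a find is part of what you want to model. However, screeners can also stop after finding nothing, because a bag may be clear. Your baseline removes that reason to stop, so I expect it to exaggerate the penalty.

I wouldn't run it as it stands. Add a substantial share of target-absent displays, say half, to both the practice and the main task, and change the instruction to "Each display contains zero, one or two Ts."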